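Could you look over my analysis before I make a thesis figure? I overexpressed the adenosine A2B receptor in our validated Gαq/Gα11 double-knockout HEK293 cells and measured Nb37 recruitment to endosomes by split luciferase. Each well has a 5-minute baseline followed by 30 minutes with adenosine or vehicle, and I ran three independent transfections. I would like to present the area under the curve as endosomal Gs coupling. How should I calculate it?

An area taken straight from raw counts would mix recruitment with differences in cell number and substrate decay. Ordinary normalization deals with those, and it is all your data need.

Nb37 overstates Gs coupling when a receptor also activates Gq/11, as A2B does in parental HEK293 cells. There, you would isolate Gs with the inhibitor YM-254890. Your cells lack both Gαq and Gα11, so that contribution cannot arise and the inhibitor would have nothing to block.

1. Divide every reading by the mean of that well's baseline.
2. At each time point, subtract the average normalized vehicle value from the average normalized adenosine value.
3. Plot the entire corrected trace and look for addition artifacts or an unstable baseline.
4. Integrate over the same 30 minutes for each transfection.
5. Show the three areas with their mean and spread.

You can label the figure as endosomal Gs coupling, as you intended. State the cell genotype in the legend, because it supports that assignment.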